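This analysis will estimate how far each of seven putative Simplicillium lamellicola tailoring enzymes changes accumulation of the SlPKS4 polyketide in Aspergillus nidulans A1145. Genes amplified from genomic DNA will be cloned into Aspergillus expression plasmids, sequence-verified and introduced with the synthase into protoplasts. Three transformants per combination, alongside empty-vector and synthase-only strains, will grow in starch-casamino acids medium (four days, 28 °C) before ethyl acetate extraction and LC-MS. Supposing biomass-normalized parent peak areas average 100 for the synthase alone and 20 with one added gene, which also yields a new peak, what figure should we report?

The parent signal reflects what the synthase makes, less what is consumed or left behind during extraction, so the fall from 100 to 20 can be followed through those steps.

The first question is whether the added gene works in A. nidulans. A foreign gene could go untranscribed, or its introns could be misspliced, leaving the parent near 100. That does not fit this combination, where the parent drops fivefold and a new peak appears. Failed expression would matter only when interpreting any of the other six genes that show no change.

Next, an extra expression plasmid could reduce synthesis through burden or lower synthase dosage. Biomass normalization accounts for growth differences, and burden alone would have to cut output per unit biomass by four fifths while also explaining a new compound. Consumption by the added enzyme is much more likely, and other combinations remaining near 100 would confirm that an extra gene costs little.

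Once made, the parent can stay in the mycelium, enter the medium or be modified by the added enzyme or the host. Ethyl acetate recovery may be incomplete, but the same molecule is being extracted from the same medium in both strains, so proportional losses and its ionization response largely cancel. One tailoring gene is unlikely to shift either fivefold. That cancellation does not extend to the new compound, which may extract and ionize differently or be metabolized further. Its area therefore cannot establish how much of the missing parent it represents.

The figure to report is an 80% reduction in biomass-normalized parent accumulation relative to the synthase-only strain, calculated as (100 − 20)/100, or a fivefold decrease. The new peak supports modification of the polyketide or its precursor by that enzyme, while a conversion yield would require identifying and calibrating the product.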